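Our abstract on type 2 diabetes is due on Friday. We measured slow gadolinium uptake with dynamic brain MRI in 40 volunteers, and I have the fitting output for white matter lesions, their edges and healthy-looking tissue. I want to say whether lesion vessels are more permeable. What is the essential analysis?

Your uptake rate, the Patlak slope, depends on vessel surface as well as permeability. Retrieve the intercept, plasma volume (vp), and report it by region. Findings for lesions and their edges go both ways across labs, so inspect yours. Run a repeated-measures model of slope on region, rerun it with vp added, and quote both sets of contrasts with confidence intervals. If adjustment removes the difference, write that higher permeability remains possible. Lesion vessels can be scarcer and wider, enclosing more plasma per unit surface, which makes vp an unreliable substitute for surface.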